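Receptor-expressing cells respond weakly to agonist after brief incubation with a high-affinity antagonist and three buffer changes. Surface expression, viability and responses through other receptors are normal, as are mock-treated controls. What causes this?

Most likely, antagonist is still bound. High-affinity ligands often dissociate slowly, so quick washes remove free drug but leave receptors occupied. In order of likelihood, consider:

1. Slow dissociation. Extend washout at 37°C, testing agonist responses at 0, 30, 60, 120 and 240 minutes.
2. Retention and rebinding. Lipophilic antagonists leach back from membranes and plastic, so use larger washes containing 0.1 to 0.5% BSA.
3. Effectively irreversible binding. Recovery then requires new receptors, so switch to a rapidly dissociating antagonist.

Run the time course with and without BSA, alongside mock controls. Gradual recovery in both suggests slow dissociation, faster recovery with BSA suggests retention, and none suggests very slow or covalent binding. Use full agonist curves, remembering that a slowly dissociating competitive antagonist can depress the maximum in rapid assays such as calcium flux.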